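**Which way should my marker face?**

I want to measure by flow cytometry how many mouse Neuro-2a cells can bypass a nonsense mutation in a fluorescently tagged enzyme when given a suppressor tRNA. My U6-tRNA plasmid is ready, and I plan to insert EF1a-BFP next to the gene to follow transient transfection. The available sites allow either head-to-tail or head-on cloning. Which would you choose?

Put BFP on its own plasmid and co-transfect it. Whether tandem or convergent, a strong Pol II cassette beside a Pol III gene can shrink the readthrough-positive population severalfold, potentially to just one or two cells per hundred by the next day. You could easily blame the tRNA, since BFP and the brightness of the remaining positives can appear normal.

This is not established in mouse cells, so check your mixture against the tRNA plasmid alone at equal tRNA copies and total DNA. Judge it by the readthrough-positive share of all live cells.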